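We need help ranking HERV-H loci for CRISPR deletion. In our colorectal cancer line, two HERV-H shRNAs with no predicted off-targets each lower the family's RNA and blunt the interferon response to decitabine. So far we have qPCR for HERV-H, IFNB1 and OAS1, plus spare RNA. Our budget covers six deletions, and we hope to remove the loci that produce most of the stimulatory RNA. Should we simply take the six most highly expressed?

Hold the deletion order until you have checked whether other retroviral families fell in those samples. Your shortlist assumes that HERV-H supplies the active RNA. However, a knockdown can lower unrelated families, perhaps by weakening interferon or NF-κB input to their promoters, which off-target predictions would miss. This is not well established, but checking costs far less than six deletions.

Pick around five families that are expressed or decitabine-inducible in your line, without requiring similarity to the shRNAs. Cluster their aligned copies and design primers to conserved sites that cannot amplify HERV-H. Run them with HERV-H for each shRNA, in vehicle-treated and drug-treated cells, alongside reactions lacking reverse transcriptase. Express the results as 2^(−ΔΔCt), using reference genes and your non-targeting control.

If the confidence intervals exclude meaningful decreases, proceed with HERV-H, recognizing that you have cleared only the families tested. If others decline, HERV-H might merely initiate the response. In that case, immunoprecipitate double-stranded RNA, quantify every affected family relative to input, and use that result to decide which families belong on your shortlist.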